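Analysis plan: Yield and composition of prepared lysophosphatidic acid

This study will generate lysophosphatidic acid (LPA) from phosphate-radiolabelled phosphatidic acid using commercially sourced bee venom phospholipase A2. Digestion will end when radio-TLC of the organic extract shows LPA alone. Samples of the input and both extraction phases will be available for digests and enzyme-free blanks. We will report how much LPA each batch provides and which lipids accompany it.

Substrate disappearance will not be scored as full yield, because phosphatase activity accompanying the enzyme may turn LPA into monoglyceride, which radio-TLC cannot see. Yield will be recovered LPA counts divided by input counts, corrected for decay. After removing aqueous LPA with butanol, we will estimate the dephosphorylated fraction as blank-subtracted inorganic phosphate counts divided by input counts. Monoglyceride will be sought against a standard on primuline-stained neutral-lipid plates. A batch will be reported as LPA plus fatty acid only when both phosphate release and monoglyceride are negligible.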